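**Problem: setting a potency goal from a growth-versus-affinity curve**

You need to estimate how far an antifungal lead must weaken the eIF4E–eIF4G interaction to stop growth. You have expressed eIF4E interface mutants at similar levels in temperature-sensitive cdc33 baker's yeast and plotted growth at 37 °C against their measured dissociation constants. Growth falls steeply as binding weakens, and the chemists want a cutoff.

**Action:** Rebuild the curve before quoting a number. Leftover heat-inactivated eIF4E may capture eIF4G at the expense of weak binders, making modest disruption look lethal and your goal too lenient. Introduce the same constructs into a cdc33 deletion by plasmid shuffling, blot to establish that only the test protein remains, and refit using growth at 37 °C. Keep the healthy mutants in, since resident copies can also cover up defects in self-associating proteins. Published experience is mixed, so overlay the two curves to learn whether your cutoff actually moves.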